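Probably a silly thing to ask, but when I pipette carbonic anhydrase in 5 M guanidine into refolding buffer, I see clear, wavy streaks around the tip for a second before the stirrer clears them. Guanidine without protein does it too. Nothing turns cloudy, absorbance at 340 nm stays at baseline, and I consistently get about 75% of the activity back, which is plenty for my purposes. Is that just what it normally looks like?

Yes, that's completely normal. The streaks are called schlieren, and they appear because concentrated guanidine has a higher refractive index than the buffer, so light bends where the two meet until they have mixed. That is why you also see them without protein.

Aggregation would give a lasting haze or a rise at 340 nm. With neither, and a consistent 75% recovery, carry on as you are. The streaks are even a handy mixing check, since clearing within a second or so means your stirrer is doing its job.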